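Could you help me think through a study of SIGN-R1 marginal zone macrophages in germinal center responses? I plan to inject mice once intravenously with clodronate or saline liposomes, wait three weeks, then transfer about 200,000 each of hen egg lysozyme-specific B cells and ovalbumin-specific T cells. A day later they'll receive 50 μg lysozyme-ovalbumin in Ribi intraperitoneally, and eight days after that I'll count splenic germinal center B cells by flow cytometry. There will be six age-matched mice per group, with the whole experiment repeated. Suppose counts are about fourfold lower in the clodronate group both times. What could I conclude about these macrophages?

My first concern is that clodronate liposomes kill most phagocytes exposed to the blood, including red pulp macrophages, CD169 metallophilic macrophages and some dendritic cells, and marginal zone B cells fall as well. What matters, though, is who is still missing at immunization, so I need to compare recovery rates. As rough estimates, dendritic cells and red pulp macrophages return in one to two weeks, and metallophils and marginal zone B cells in about two to three. SIGN-R1 macrophages take well over a month. Your response runs from day 22 to day 30, when the others should be largely back and the SIGN-R1 cells still scarce.

Could incomplete recovery explain a fourfold drop? If the response scaled roughly with one of those other populations, it would have to be down by about 75%, whereas I would expect a modest shortfall at most. Metallophils have the narrowest margin, so I would stain for CD169 alongside SIGN-R1 and MARCO in spleens taken at immunization and harvest, and count marginal zone B cells in the flow panel.

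I also wonder whether leftover drug could harm the transferred cells, but the timing rules that out in practice. Liposomes are cleared within hours to a day or so, and released clodronate leaves the circulation within hours and enters lymphocytes poorly. Your donor cells arrive three weeks later, and the saline liposomes control for the lipid itself.

I would therefore conclude that SIGN-R1 marginal zone macrophages are very likely needed for a full-sized splenic germinal center response to this immunization, with about a quarter of the day-eight response remaining after their depletion. The three-week wait is what makes that attribution reasonable, and the staining would document it. The counts would not tell me whether these cells act through antigen delivery, T cell help or B cell survival, or whether the SIGN-R1 receptor itself is involved.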